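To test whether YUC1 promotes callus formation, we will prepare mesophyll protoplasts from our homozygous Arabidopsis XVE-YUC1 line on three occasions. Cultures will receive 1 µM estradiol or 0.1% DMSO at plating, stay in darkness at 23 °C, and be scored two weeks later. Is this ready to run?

Both arms contain the same switch, so whatever persists in its off position escapes the comparison. MRI rooms pose a similar problem: lighting can emit radio noise even when turned off, probably because its power supplies stay live, and the proper reference requires cutting the breaker.

Here, uninduced YUC1 expression can be sufficient to increase callus. Your control would then read high, making a helpful gene seem inert or harmful.

Before starting, add wild type as your breaker-off condition. Make transgenic versus identically treated wild type the primary test in untreated wells, with vehicle, and at 0.1 and 1 µM estradiol. Check for leakage by RT-qPCR. Also treat a second set just before division starts, around day 4, which can yield more callus than treatment at plating.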